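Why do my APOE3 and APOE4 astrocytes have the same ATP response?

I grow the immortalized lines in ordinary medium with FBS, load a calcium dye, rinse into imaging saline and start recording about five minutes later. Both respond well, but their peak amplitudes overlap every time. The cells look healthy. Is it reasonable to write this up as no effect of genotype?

Record with serum present before deciding. Just two to five minutes without serum or its lipoproteins can push APOE3 peaks up to APOE4 levels, wiping out a roughly 2.5-fold difference. Hurrying will not reliably avoid this.

Put 10% FBS in your washes, dye recovery solution, recording bath and ATP solution. Treat withdrawal as its own condition: give some coverslips five minutes in plain saline, and return others to serum for five minutes afterward. The evidence comes from a single pair of lines, so check that your APOE3 peaks rise and fall back while APOE4 stays steady.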